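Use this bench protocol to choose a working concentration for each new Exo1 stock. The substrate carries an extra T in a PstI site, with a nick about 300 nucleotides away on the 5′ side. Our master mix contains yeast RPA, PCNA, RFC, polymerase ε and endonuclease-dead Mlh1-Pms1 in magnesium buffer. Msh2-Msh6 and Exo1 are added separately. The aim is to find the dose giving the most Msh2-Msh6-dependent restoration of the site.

False product appears in this kind of assay when an active endonuclease incises beside the insertion and PstI nicks the facing strand. The Mlh1-Pms1 in this mix cannot incise, and the preformed nick is too distant to contribute. Score cleavage as restoration in the ordinary way, without adding a series lacking polymerase.

1. Prepare each Exo1 dilution with and without Msh2-Msh6. Nonspecific excision varies with dose, so every dilution needs its own background.
2. Stop the reactions together and digest with PstI and the linearizing enzyme. Include a homoduplex sample, because incomplete digestion would understate repair.
3. Run a native agarose gel. Molecules cut on just one strand at the site remain in the full-length band.
4. Divide the fragment signal by the sum of fragment and full-length signals, and multiply by 100. This ratio allows for uneven loading.
5. Subtract the matching value without Msh2-Msh6. Polymerase ε does not displace strands, so the omission releases no extra displacement.
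6. Adopt the lowest dose giving a near-maximal difference, since surplus Exo1 encourages nonspecific excision.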